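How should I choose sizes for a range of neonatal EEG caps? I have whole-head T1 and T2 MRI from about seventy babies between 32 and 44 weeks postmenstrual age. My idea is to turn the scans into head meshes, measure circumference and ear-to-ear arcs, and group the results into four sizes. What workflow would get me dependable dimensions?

Get the scalp right before grouping anything, because false bumps distort arcs. Leave T2 out of that step, as adding it to Betsurf can substantially worsen newborn surfaces. Use the T1 cutoff maximising w0 × w1 × (m0 − m1)², where w and m are each intensity class's voxel share and mean. Fill the mask in all three planes and mesh its boundary. This tends to match T1-only Betsurf on average with smaller extreme errors, though evidence is sparse, so compare both with some hand outlines. Check circumferences against tape readings for bias, then form your sizes.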